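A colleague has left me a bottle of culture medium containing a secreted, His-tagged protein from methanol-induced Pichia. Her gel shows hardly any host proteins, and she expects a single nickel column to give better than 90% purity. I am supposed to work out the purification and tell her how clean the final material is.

Her gel tells me about other proteins, but what else could come along? Pichia grown this way can produce a yellow pigment that sticks to the product itself. Extra salt or imidazole washing is unlikely to shift it, and activated carbon could cost me most of the protein.

The thing to try is the detergent LDAO, lauryldimethylamine N-oxide. I cannot just grab another bottle, since Triton X-100 is ineffective and Empigen helps only a little.

I'll dialyze against PBS and load two small Ni-NTA columns. Using 20 mM Tris, 150 mM NaCl, pH 8.0, both get 20 column volumes with 20 mM imidazole. One then gets 20 volumes with 1% LDAO and 30 with no additive. Both are eluted with 300 mM imidazole.

At matched concentrations, a broad hump near 400 nm means pigment, and I want nothing detectable between 350 and 500 nm. If neither eluate absorbs there, LDAO is unnecessary. Because it is unproven beyond nanobodies, I'll also compare activity and run the wash on a gel before committing the bottle.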